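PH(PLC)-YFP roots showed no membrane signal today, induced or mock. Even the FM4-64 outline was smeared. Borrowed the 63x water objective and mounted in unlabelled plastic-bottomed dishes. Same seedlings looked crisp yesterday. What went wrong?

The dishes are the likeliest culprit. Most 63x water objectives are corrected for 0.17 mm glass, whereas ordinary plastic bottoms are about 1 mm thick, which badly blurs the image and exceeds the working distance. Since FM4-64 was smeared too, this points to the optics and tells you nothing yet about your induction.

Remount in liquid medium under a No. 1.5 coverslip, or in a glass-bottomed dish with a thin slab of agar holding the root flat. A floating root can be out of reach even through glass.

The next suspect is the borrowed objective. Its correction collar may be set for someone else's sample, so start at 0.17 and adjust until the FM4-64 outline is brightest and thinnest. Check for oil residue, clean with lens tissue, and use a fresh, bubble-free drop of water. Read the barrel too, because a dipping lens is meant to go straight into the medium with no coverslip.

Less likely, the roots dried out or were crushed during handling. Damaged cells flood with FM4-64 within minutes, so look for that and for collapsed cells in brightfield.

To tell these apart, put one seedling under a coverslip and image it with yesterday's objective and saved settings, then with the 63x. If both are crisp, it was the dish. If only the 63x is blurred, it is the lens or collar. If both are poor, try a fresh seedling, then fluorescent beads or a test slide to check the microscope itself. You can always finish the experiment on yesterday's setup.

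For the repeat, use about 2 to 4 µM FM4-64 for five minutes, rinse, and image promptly before it is internalised. PH(PLC)-YFP is often largely cytosolic in resting roots, so judge focus by the dye. Include a seedling given about 250 mM NaCl for 5 to 15 minutes to check that you can see membrane recruitment. Even when that works, this sensor can miss a kinase-induced PIP2 rise in Arabidopsis roots, so measure the lipid before you trust a negative result.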